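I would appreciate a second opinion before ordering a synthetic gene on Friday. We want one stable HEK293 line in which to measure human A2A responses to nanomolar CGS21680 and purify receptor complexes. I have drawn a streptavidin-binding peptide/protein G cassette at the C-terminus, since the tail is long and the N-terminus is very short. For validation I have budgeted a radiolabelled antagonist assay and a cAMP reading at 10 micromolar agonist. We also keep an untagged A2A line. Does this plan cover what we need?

Change the drawing before Friday so that the cassette sits at the N-terminus. The lengths of the two ends do not tell you which will tolerate it.

In stable HEK293 lines, the fusion you have drawn needs about 20 to 30 times more CGS21680 to give a half-maximal cAMP response than its N-terminal counterpart. That matters most at the low concentrations you want to study. The likely cause is interference with Gs coupling, although tail-tagged lines also contain less receptor, and this may account for some of the difference.

Both of your validation assays would look reassuring. The tail fusion binds antagonist tightly, which says nothing about coupling, and at saturating agonist its response climbs to a comparable maximum.

Here is how I would proceed.

1. Order a single reading frame containing two protein G domains, a TEV protease site, the streptavidin-binding peptide and full-length A2A. It does not need an added signal peptide. If you prefer something smaller, N-terminal FLAG/twin Strep is about 5 kDa and also gives potent responses.

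2. Select stable clones, and replace your single cAMP reading with a concentration series running from baseline to plateau. This shows where your nanomolar treatments fall on the curve.

3. Prepare large cultures for purification. Either N-terminal tag allows two affinity steps, but recovery is low. With the protein G design, capture on IgG, cleave with TEV and capture again on streptavidin.

4. Keep the untagged line for judging any different tag you introduce later. Match surface expression, since receptor abundance affects potency, and run full curves together. If the tagged receptor needs more agonist by a margin beyond repeat and clone variation, the tag is impairing signalling.

Send the supplier the N-terminal design and build your line from that.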